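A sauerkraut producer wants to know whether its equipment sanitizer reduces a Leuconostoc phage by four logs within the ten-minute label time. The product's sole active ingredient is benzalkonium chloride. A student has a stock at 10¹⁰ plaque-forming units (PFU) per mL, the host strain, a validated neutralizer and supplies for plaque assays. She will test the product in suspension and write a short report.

**Question 1. Is there a particular reason to doubt that plaque loss will represent inactivation here?**

No. That doubt arises when a sanitizer clumps infectious phages, so that a whole group produces one plaque. Polymeric biguanide (PHMB) can do this even when the neutralizer works, and titers that rise and fall erratically across times or dilutions are the warning. This product contains only benzalkonium chloride as its active ingredient, a quaternary ammonium compound that gives consistent inactivation curves. The ordinary calculation is adequate, and the student needs no aggregation investigation or electron microscopy.

**Question 2. How should she carry out the test?**

She should add phage to about 10⁸ PFU/mL in several sanitizer concentrations, including the label dose, with organic soil representative of the plant. A matching control receives water in place of sanitizer. She samples before addition and at 2, 10, 20 and 30 minutes, immediately diluting each sample 50-fold into neutralizer and keeping mixing and holding times the same. She then prepares tenfold dilutions, plates them with the host, incubates them and counts plates with well-separated plaques. She performs the whole experiment three times independently.

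**Question 3. How does she calculate and report the answer?**

She takes a countable dilution and applies PFU/mL = plaques × 50 ÷ (mL plated × dilution), entering a hundredfold dilution of the neutralized sample as 0.01. For each trial, the log reduction is log₁₀(control titer ÷ treated titer), using the ten-minute samples and the label dose. She reports the mean and spread as inactivation. The requirement is met if the treated titer is no more than one ten-thousandth of the control.

If no plaques appear, she uses the detection limit and reports an "at least" value. With 0.1 mL of neutralized sample plated, that limit is 500 PFU/mL. Her conclusion applies to this isolate, so she should test others before recommending the product for the entire plant.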